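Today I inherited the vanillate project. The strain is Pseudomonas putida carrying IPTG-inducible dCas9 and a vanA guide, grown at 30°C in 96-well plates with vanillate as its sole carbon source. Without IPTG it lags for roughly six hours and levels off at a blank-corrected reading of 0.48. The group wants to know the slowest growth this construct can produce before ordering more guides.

I could undersell this guide by putting IPTG in the starting medium. With a gene needed for carbon use, induction in early exponential phase can push the minimum rate almost twofold lower. Perhaps induction during lag favours the least repressed cells, though that is unsettled.

How much room do I have? VanA needs about three doublings to dilute out, and 0.48 divided by eight is 0.06. I must catch the wells after ln(OD) turns linear but before they reach 0.06. Lag shifts between days, so I will watch the live trace instead of trusting six hours.

I will load 180 µL of washed, uninduced cells per well, read every 15 minutes, and add 20 µL of 2.5 mM IPTG in that window. Non-targeting wells get the same, and uninduced wells get water. Another set gets IPTG at inoculation, because I cannot assume the advantage carries over to vanA.

A couple of hours without a response should not worry me. After at least 24 hours, I will compare the lowest local ln(OD) slopes at densities where the control still grows freely.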